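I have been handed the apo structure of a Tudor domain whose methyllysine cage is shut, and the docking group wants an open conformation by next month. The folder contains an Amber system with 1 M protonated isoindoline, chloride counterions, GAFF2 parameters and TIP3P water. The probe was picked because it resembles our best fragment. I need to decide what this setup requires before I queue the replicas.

First I'll check a pilot for persistent stacks and a strong ring-centre radial distribution peak at 3.5–6 Å. Despite its charge, this probe can π-stack, leaving fewer free molecules to open my cage. If it does, I'll fix an uncharged dummy atom at each ring centre, with dummy–dummy Lennard-Jones parameters Rmin = 12 Å (Amber takes Rmin/2, so 6 Å) and ε = 0.0001 kcal/mol. I must zero its interactions with every other atom type. Evidence for these values is limited, so I'll confirm that the peak vanishes and the curve levels near one.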